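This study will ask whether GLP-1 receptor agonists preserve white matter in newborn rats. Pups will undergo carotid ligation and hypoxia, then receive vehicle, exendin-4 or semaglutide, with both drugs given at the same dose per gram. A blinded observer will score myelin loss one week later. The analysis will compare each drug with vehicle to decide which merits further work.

No null result will be interpreted until glucose has been measured in injured pups from every arm, before dosing and at 30 minutes, 2 hours and 24 hours. In injured neonatal mice, semaglutide can cause rapid, prolonged hypoglycaemia and deaths at a dose where exendin-4 does not, probably hiding protection. That evidence is thin, and rats may differ. If glucose falls, we will retest vehicle, the original dose and a lower dose, each with and without oral glucose starting at 2 mg/g, and confirm correction. Deaths and survivors' scores will be reported separately.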